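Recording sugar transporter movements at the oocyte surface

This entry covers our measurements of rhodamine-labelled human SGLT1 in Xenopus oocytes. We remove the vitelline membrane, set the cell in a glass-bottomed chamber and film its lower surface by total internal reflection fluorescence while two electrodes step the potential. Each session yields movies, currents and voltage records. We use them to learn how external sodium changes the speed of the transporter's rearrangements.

The light comes from membrane within about 100 nm of the coverslip, and charging current reaches it through the saline underneath. Bare membrane seals to glass and chokes that path, so transporters appear slow even when the electrodes settle promptly.

1. Start with thoroughly cleaned glass, stored underwater and dried with nitrogen just before use, so that the coating adsorbs evenly.
2. Cover it for 30 minutes with polyethylenimine of molecular weight about 750,000, at roughly 8.6 mg/mL in recording saline. This is the essential step. Although cationic, the polymer holds the membrane on a thin, conducting cushion, whereas albumin adds only a few nanometres.
3. Wash extensively with saline to remove free polymer, and keep the chamber full so that the layer stays hydrated.
4. Shrink the oocyte in hypertonic solution to ease peeling, then peel it and lower it into place.
5. Record underside responses from di-8-ANEPPS-stained cells on coated and bare glass, since electrodes miss the local delay. If charging is not several times faster than the transporter, adjust the coating or reduce the contact area.
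6. Confirm rapid components by cut-open fluorimetry, because submillisecond clamping on this cushion is unproven.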